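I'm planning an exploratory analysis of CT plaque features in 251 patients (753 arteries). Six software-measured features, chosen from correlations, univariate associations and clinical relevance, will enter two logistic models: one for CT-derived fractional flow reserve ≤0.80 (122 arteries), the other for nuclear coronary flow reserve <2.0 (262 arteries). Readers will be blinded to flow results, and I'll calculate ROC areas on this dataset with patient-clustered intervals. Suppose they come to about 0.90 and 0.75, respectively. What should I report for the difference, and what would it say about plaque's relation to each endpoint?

Selecting features, fitting models and scoring them on the same data makes both areas optimistic, so the first question is whether that could explain the gap. With six predictors, you have about 20 events per predictor in one model and 44 in the other. I would expect optimism of roughly 0.01 to 0.02, perhaps a little more after selection. It also raises both areas, so much of it cancels in the difference. It is far too small to account for 0.15.

Both areas come from the same patients, so obtain the interval for their difference by resampling patients, keeping their three arteries together and recalculating both areas each time. My rough estimate of the 95% margin is ±0.06 to 0.07, comfortably excluding zero.

The ordering makes sense given what the endpoints measure. CT-derived fractional flow reserve is computed from epicardial anatomy on the same scan that supplies your plaque features. Nuclear flow reserve is measured separately and also depends on microvascular function and resting flow, which plaque measurements capture poorly.

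Report apparent ROC areas of 0.90 and 0.75, and a difference of about 0.15 with its patient-clustered interval, labeled as exploratory. In this cohort, the plaque features are associated with both endpoints, discriminating strongly for low CT-derived fractional flow reserve and only moderately for impaired coronary flow reserve.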